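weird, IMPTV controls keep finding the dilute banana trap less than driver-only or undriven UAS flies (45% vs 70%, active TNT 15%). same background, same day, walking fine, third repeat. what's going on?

My best bet is that expressing IMPTV mildly impairs these neurons. It can't cleave synaptobrevin but can still weaken a behavior, possibly through indirect toxicity, though the cause is unproven. Dilute bait could expose that even with normal walking. Next is an insertion or stock problem, if your undriven control was the active TNT line. Run undriven IMPTV alongside the same driver crossed to UAS-GFP. Low undriven IMPTV points to the stock, low GFP to general expression load, and both normal to IMPTV itself.

Replace or re-outcross a bad stock. Otherwise, try rearing cooler to reduce expression, or restrict it to adults with Gal80ts, treating active TNT the same way. A banana dilution series will show whether stronger bait closes the gap.

Report all the controls, with 70% as normal attraction and IMPTV as intermediate. Active TNT still has an effect, and 15% versus 45% is the loss you can attribute to silencing, assuming comparable expression. The other 25 points may be nonspecific. Give confidence intervals for the differences, and confirm with acute silencing using GtACR1.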